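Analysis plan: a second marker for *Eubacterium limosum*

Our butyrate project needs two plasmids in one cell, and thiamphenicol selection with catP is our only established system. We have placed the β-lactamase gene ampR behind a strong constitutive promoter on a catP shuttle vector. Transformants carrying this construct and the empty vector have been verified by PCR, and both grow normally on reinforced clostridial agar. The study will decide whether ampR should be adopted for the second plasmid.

The unit of analysis will be the combination of gene, drug and medium. An ampicillin plate titration alone cannot answer our question, because in this species ampR can appear inactive on ampicillin agar while protecting cells on carbenicillin agar or in broth.

1. **Conditions.** We will test ampicillin and carbenicillin from the outset, each in solid and liquid medium. Inocula will be grown with thiamphenicol to maintain the plasmids.

2. **Doses.** Each drug will have its own series of 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. The useful range may be less than twofold wide, so threefold steps could skip it. The customary 50–100 µg/ml is likely to stop both strains.

3. **Layout.** The ampR strain and empty-vector control will occupy opposite halves of each plate at matched density. Broth cultures will be paired in the same way. If plates run short, carbenicillin between 5 and 35 µg/ml takes priority.

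4. **Endpoints.** For each condition, we will record the lowest dose that fully inhibits the control and the highest that supports the ampR strain. A selection window exists when the second is at least as high as the first. If both strains stop at the same step, we will subdivide the interval below it.

5. **Confirmation.** Because dense spots can exaggerate resistance, we will plate fresh transformants beside a no-DNA control within the window and check colonies for the plasmid by PCR. Our provisional dose is 20–25 µg/ml carbenicillin. It rests on limited, mostly qualitative evidence, and our own titration will override it.

6. **Reporting.** Each of the four conditions will receive its own verdict, with unfinished conditions marked untested. Plate isolation and liquid maintenance may end up using different drugs or doses. We will set ampR aside only if all four fail, and will then consider other β-lactamase genes before abandoning these drugs.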